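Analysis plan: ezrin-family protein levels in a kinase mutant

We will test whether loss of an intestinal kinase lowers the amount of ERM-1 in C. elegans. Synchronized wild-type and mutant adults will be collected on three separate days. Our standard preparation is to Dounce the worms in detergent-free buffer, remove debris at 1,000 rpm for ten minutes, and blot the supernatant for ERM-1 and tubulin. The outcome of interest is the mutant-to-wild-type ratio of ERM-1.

Without detergent, even a gentle spin can sediment much of a membrane-associated protein, and the share can depend on genotype. This alone can mimic a twofold loss, despite replication and tubulin normalization. We will therefore analyze the spin as a fractionation.

The primary outcome will come from uncleared samples. We will boil about 100 adults in 60 µl of SDS lysis and sample buffer and load about 25 worms' worth per lane.

From matched homogenates, we will save input, spin immediately and record the g-force. Each pellet will be resuspended to its supernatant's volume, and both will be boiled in sample buffer and loaded at equal volumes. We will check that the pellet and supernatant signals, P and S, sum to roughly the equivalent input, then calculate p = P/(P + S). Evidence on typical values is thin, so every preparation will have its own measurement.

A lower total will count as reduced abundance, and a changed p, given comparable homogenization, as redistribution. We will report both and pursue transcription or degradation only if the total changes.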